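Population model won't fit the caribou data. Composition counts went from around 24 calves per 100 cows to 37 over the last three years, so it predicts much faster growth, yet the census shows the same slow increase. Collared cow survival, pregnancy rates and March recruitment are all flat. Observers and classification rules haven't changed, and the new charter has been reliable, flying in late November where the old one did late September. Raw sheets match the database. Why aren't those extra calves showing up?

The extra calves are most likely an artifact of moving the survey from late September to late November. Flat pregnancy, cow survival and March recruitment all agree with the census that little has changed.

Observed ratios can rise through autumn even while calves die, because the mix of animals you find changes. The cause is uncertain, but cows with calves may join visible groups later than other cows, so September reads low. Segregation after the rut could also overrepresent them in November. Misclassification is the next possibility, since calves have grown and are harder to tell from yearlings, even under the same rules.

Check whether the jump coincides with the charter change, then compare bull ratios, group sizes and the share of collared cows inside the surveyed area. The direct test is to fly both dates in one year, locating groups by collar, noting which your usual search would miss, and taking photographs to check classification.

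Meanwhile, drive the model with March recruitment and either drop the November counts or give them their own bias term. If older surveys vary enough in date, regress ratio on day and year, adjust to a common date, and rerun the model at both confidence limits of the date slope. Return to September if the charter can manage it, and otherwise treat November as a separate series.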